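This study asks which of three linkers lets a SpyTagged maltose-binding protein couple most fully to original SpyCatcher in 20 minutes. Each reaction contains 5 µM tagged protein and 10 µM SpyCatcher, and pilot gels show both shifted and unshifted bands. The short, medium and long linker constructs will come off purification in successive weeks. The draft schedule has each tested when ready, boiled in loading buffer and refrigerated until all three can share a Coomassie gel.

A hasty comparison could favor the short linker merely because its sample waited longest. Boiling in SDS may not stop coupling for good, possibly because some SpyCatcher refolds, and any added conjugate survives reboiling. The evidence is thin, but roughly twofold inflation seems possible. That figure cannot serve as a correction.

Sampling: We will hold the purified proteins separately until all are available, then time the reactions to finish together beside a prepared gel. At 20 minutes, we will add SDS buffer, heat at 95 °C for five minutes and run immediately.

Outcome: Linkers will be ranked by 1 − U/U0, where U is the unshifted band intensity and U0 is that of an equally loaded unreacted sample of the same construct.

Deviations: Storage will be allowed only if two checks pass. Aliquots of an incomplete reaction, run fresh and after the longest planned delay, must agree within replicate variation. Partners denatured separately and then mixed must show negligible conjugate, both fresh and stored. Any other stored result will be labeled an upper bound and the reaction repeated.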